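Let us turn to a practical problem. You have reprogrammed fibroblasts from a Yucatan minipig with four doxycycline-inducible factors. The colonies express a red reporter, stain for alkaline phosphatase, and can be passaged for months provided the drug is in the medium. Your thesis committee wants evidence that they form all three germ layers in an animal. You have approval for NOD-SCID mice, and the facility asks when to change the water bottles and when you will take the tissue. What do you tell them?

Most of us would say two weeks on doxycycline to establish the graft, then a month or more off to differentiate it. That assumes an established graft can support itself. But cells that need the transgenes in a dish can go on needing them in a mouse. Shrinkage may start within days of withdrawal, and a week can cost half the diameter. Cube one half, and you see that only an eighth of the tissue remains. Start small, wait a month, and you risk a false negative.

So tell the facility that tumor size will decide when the bottles change.

Keep the cultures in 2 µg/mL doxycycline right up to collection, and put 1.5 million cells under the skin. You can do this without matrix. Take six or more mice per group, because about half may grow nothing. Give 2 mg/mL in the drinking water from that day, and keep a control group on plain water for the whole experiment.

Now be patient. A lump may take two to four weeks to appear and around seven to approach 10 mm. Only at that size, always respecting humane limits, do you remove the drug. Measure every day and harvest on the seventh. If the diameter halves or gets down to 5 mm first, harvest then.

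Is a week enough? For markers, it can be, although morphology alone may miss a layer. Alongside histology, stain βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. Each must coincide with your red reporter to exclude host tissue.

You may then claim three-lineage differentiation after transgene-supported growth. Complete reprogramming remains unproven. Remember, too, that these timings rest on one line with abnormal chromosomes. Should your committee want more mature structures, try longer withdrawal in additional animals and choose the day from their shrinkage curves.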